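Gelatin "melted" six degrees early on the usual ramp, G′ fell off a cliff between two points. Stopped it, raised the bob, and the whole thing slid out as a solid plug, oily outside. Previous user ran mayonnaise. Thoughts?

That sounds like wall slip from leftover mayonnaise oil. The plug was still solid, so the gelatin hadn't melted. Most likely it lost its grip on an oily wall as it warmed and softened. A real melt usually takes G′ down over a few degrees, with the phase angle rising smoothly.

Discard the run, including the earlier moduli, and that aliquot. Remove the cup and bob, scrub with warm water and dish detergent, rinse hot, then finish with isopropanol and deionised water. Get into the cup bottom, any recess under the bob, the shaft and the solvent trap. Water should sheet off the metal without beading. If you seal with oil yourself, that's the other possible source, so add it only once the bob is in position.

Load fresh solution at about 45 °C into a warm cup, let it set in place for your usual time and repeat the ramp. If the melting point returns, you're done.

If the cliff survives cleaning, check that you're in strain control at about 0.5 to 1%, because a fixed stress can tear a softening gel off the wall. After that, switch to a roughened cup and bob or crosshatched plates. Meanwhile, warm a piece of the plug in a tube in a water bath to confirm that it melts at roughly the usual temperature.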